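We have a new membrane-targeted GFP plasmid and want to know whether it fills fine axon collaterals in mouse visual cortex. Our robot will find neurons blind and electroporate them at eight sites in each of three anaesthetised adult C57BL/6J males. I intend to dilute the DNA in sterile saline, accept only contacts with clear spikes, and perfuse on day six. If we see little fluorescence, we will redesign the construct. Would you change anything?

You would condemn a construct that never had a fair test. In this preparation, saline-filled pipettes detect neurons but fail to label them, however clear the spikes. Potassium gluconate internal solution does give labelled cells.

Mix 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm). Add your plasmid at 0.1–0.2 µg/µl and Alexa-594 at 250 µg/ml, then filter at 0.2 µm. Use this complete solution at all twenty-four sites, and judge the construct from those sections.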